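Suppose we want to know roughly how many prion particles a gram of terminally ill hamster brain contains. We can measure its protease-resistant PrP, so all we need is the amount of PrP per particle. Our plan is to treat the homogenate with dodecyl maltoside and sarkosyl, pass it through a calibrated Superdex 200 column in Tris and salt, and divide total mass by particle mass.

Now, everything hangs on that denominator. Under these conditions, at least one hamster strain comes off beside albumin, at 66 kDa, although most of that PrP sediments faster than a 665 kDa marker. The particles are late because they stick in the column. Believe the calibration, and your count could be ten times too high or worse. Will light scattering rescue you? Micelles scatter at that very position, so inject the detergents alone and credit no matching peak to protein.

Instead, we race both the load and the peak against 15–665 kDa markers through 4–48% iodixanol. Match the sample's density to the top layer, and spin for one hour at 200,000 × g and 4 °C. Shape and density affect the race too, so we get a bound.

Labs don't all find the same thing, which is why you spin your own material. In amplified samples, small oligomers really can be the majority, and some labs find that early in infection too.

For our hamster, we will base the count on the gradient and quote an approximate bound.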